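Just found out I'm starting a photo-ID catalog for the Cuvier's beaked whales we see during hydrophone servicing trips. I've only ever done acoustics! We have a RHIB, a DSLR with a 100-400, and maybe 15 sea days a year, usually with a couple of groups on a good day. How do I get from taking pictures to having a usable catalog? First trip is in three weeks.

Build it around encounters, with one folder and one log entry per group, recording time, position, group size, calves and frame numbers. Before leaving, sync the camera clock to GPS and check that your permit covers approaches.

Start at 1/1600 second, f/8, auto ISO, continuous autofocus and short bursts. Travel slowly, parallel to the whales, with the sun behind you. Photograph the whole exposed flank and fin square on, because scars and pigmentation carry much of the identity. Get both sides if possible, plus heads, since erupted teeth identify adult males. You may only have a couple of minutes before a dive, so practice on moving targets beforehand. Photograph your log sheet between groups.

Ashore, make two backups, sort each encounter into individuals, and select the best left and right images. Score photo quality and distinctiveness separately, from 1 to 3. Also keep angled frames with readable scars, graded on focus and contrast, since sunken cookiecutter bites can show better obliquely. That may not help with flat, pale scars, so compare a few across angles. Compare each whale with all previous ones, have someone confirm, and give permanent numbers only to well-photographed, distinctive animals. Keep the rest provisional, and link sides only when certain.

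At your scale, matching by eye and a spreadsheet with one row per whale per encounter are plenty. If there is a regional catalog, borrow its protocol so you can exchange matches. Log dive and surfacing times too, as they can tie groups to your acoustic detections.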